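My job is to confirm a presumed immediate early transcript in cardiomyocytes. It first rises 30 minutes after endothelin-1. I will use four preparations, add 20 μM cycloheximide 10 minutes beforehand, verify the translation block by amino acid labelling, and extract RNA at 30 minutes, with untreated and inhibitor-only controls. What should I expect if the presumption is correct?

Most people would worry that leftover translation could fake resistance, but the labelling covers that.

What catches my eye is the single endpoint, since a difference can open and close before anyone looks. That requires the response to have been running for a while. It is why resistance at 2 h cannot classify a transcript that rose earlier: induction can be down by 20–80% at 1 h and then recover, probably through stress signalling and lost feedback. My harvest, however, coincides with the first rise. There is no earlier stretch of induction in which inhibition could hide.

I expect the combined treatment to give about as much RNA as endothelin-1 alone, or more. I'll run the four conditions as planned and check that the stimulus induces the transcript significantly. Inhibition below 20% at this onset will support calling it immediate early.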